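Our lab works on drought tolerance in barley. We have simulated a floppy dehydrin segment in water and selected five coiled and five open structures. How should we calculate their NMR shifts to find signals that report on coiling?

The usual choice is to keep nearby waters for better amide proton shifts, but five frozen shells create enough scatter to mask most coiling signals. Delete them and run DFT in a continuum, whose consistent error mostly cancels between states.

Try inexpensive empirical predictors beforehand, as they may discriminate equally well or better. Whatever its atom type, score each nucleus by its mean difference divided by its pooled standard deviation, and require more than 3.29. Labs disagree on how widely this applies, so check several residues both with and without waters.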